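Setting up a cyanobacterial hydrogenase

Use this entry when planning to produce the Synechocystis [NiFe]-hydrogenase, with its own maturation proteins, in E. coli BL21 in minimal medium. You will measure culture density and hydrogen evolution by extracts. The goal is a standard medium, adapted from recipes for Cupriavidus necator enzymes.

Those recipes' nickel doses belong to other enzymes, and labs' results differ for unknown reasons. Autoinduced C. necator soluble hydrogenase needs just 1 µM and can lose activity at 25–100 µM, whereas the IPTG-induced regulatory enzyme gains up to 100 µM.

1. Grow triplicates at 0, 1, 25, 100 and 500 µM NiCl2 under your own conditions, since neither pattern is established for Synechocystis.
2. Measure specific activity and final density, because nickel can affect both.
3. Standardize on the lowest dose giving full activity and acceptable growth, as more gains nothing.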